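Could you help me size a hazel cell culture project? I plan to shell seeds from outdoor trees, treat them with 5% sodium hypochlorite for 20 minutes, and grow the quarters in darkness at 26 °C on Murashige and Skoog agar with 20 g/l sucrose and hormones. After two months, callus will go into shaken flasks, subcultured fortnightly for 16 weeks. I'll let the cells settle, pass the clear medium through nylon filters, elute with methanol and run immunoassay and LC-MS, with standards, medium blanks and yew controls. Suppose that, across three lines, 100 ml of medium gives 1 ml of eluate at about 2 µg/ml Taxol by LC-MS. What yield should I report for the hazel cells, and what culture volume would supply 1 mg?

Your LC-MS responds to ions of a given mass at a given retention time, while the immunoassay can also recognise related taxanes, so use the LC-MS figure. At 2 µg/ml you should be well above its detection limit. If the cultures contained no Taxol, you would not expect a peak matching the standard's retention and fragments. Carryover from standards or yew could supply one, but would also show in medium blanks injected after them.

The instrument cannot tell who made the molecule, and an internal fungus could survive bleach. However, it would have to stay unnoticed for nearly six months in sugar-rich medium, through about eight subcultures, and produce similar amounts in all three lines. Surviving fungi usually show themselves as mycelium or pellets under those conditions. With visibly clean cultures, hazel is much the likelier source.

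Signal could also be missed. Nylon captures hydrophobic Taxol by adsorption, which is why methanol elution works, but some may pass through, and anything in the settled cells goes uncounted. Your number therefore describes recovered extracellular product. That is the right basis for sizing the same process, provided you scale filter area with volume.

You recover 2 µg from 100 ml, so report about 20 µg of Taxol per litre of medium, uncorrected for recovery, and state the culture age at harvest. A yield per gram would also need the cell dry weight. Supplying 1 mg takes about 50 litres of harvested medium, which can be pooled across harvests. Allowing roughly for cell volume and purification losses, plan on 70 to 100 litres of culture for 1 mg isolated.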